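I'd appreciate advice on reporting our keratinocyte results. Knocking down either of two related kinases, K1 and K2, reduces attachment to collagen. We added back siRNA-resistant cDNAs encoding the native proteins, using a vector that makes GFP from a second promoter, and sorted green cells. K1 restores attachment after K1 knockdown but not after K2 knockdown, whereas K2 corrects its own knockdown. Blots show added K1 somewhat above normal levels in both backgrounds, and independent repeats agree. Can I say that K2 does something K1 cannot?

Yes, for attachment under these conditions. A failed cross-rescue is ambiguous when the protein is a fusion, since a tag can preserve its usual function yet stop it from replacing a relative. Your GFP is made separately, so K1 carries no tag and that concern does not apply. K1 is also adequately expressed and demonstrably active, and the K2 add-back shows that the defect can be reversed. You can analyze the data you have.

1. Summarize attachment for each condition within each independent experiment, and treat experiments as the replicates.
2. Compare each add-back with its unrescued knockdown and with control cells.
3. Compare K1 directly with K2 in the K2 knockdown. Give confidence intervals so that readers can see how much partial rescue remains possible.
4. Show the blots beside the attachment data.

Then write: "K1 did not replace K2 in attachment to collagen at the expression level tested, supporting a K2-specific function." Keep the claim to this readout and this direction of substitution.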